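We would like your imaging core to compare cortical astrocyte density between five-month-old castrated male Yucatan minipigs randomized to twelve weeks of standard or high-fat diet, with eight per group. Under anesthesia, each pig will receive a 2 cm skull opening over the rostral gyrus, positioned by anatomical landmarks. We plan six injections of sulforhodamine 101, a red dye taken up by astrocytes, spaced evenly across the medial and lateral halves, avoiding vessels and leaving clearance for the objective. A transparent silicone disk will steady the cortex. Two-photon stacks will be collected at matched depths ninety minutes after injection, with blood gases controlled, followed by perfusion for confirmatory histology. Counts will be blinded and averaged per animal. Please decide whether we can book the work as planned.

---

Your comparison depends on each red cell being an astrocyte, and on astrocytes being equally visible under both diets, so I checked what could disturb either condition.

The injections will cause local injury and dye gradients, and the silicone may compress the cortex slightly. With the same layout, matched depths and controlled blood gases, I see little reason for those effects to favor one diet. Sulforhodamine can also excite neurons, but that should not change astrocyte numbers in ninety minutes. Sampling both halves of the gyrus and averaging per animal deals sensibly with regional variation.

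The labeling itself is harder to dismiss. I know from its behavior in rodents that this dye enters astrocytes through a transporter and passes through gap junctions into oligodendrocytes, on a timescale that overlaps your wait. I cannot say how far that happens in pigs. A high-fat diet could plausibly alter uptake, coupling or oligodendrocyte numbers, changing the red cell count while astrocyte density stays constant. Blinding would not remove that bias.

Your plan already provides for that possibility, because every pig is perfused for confirmatory histology. An astrocyte stain does not depend on dye uptake, coupling or retention of the dye after fixation. If diet changed only the labeling, the live counts would differ while the sections would not, and you would see the disagreement. I have no specific evidence of such a diet effect here, so it gives me no reason to replace your endpoint.

The remaining question is whether all six sites will be accessible when we image. These are growing animals, and over weeks a changing skull could shift an opening relative to the cortex beneath it. Here, however, the twelve weeks of feeding come before surgery. The opening, injections, imaging and perfusion all fall within one session, and bone cannot remodel appreciably in ninety minutes. Medial and lateral sites should both stay where you placed them, with the objective clearance you have already allowed. Spreading them evenly gives a more representative average for each animal.

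You can book the work as planned, with eight pigs per diet, six evenly spaced injections, stacks at matched depths and blinded counts averaged per animal, followed by the histology you describe.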